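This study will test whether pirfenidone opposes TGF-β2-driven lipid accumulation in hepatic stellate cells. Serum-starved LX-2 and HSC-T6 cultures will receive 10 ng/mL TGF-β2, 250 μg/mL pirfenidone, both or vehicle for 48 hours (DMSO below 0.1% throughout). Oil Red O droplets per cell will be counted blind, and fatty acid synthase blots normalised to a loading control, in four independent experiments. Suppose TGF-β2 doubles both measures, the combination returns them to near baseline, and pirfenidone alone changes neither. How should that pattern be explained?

We will first compare TGF-β2 with vehicle. A doubling of both droplets per cell and fatty acid synthase would indicate that the cytokine increases lipid storage along with the capacity to make fatty acids. The combination will then be compared with TGF-β2 alone, and the interaction between treatments tested separately in each line, using the four independent experiments as replicates.

Pirfenidone at 250 μg/mL is about 1.35 mM, so we should consider whether lower values after 48 hours in starved cultures could simply reflect dying cells. Cell loss alone would not produce them, because droplets are counted per cell and the enzyme is normalised to a loading control. Toxicity would have to reduce lipid and enzyme within the remaining cells, and injury of that severity should also disturb cultures given the same dose alone. Here those cultures are unchanged on both measures. Injury would therefore need to occur only with TGF-β2 and happen to bring two different measures back to baseline in both a human and a rat line. That is a strained explanation, particularly at a concentration that cultured cells generally tolerate, with slower proliferation more likely than death. DMSO below 0.1% is also too low to account for the pattern.

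The lack of any effect from pirfenidone alone indicates that it leaves basal lipid storage and enzyme expression intact, acting on the increase that TGF-β2 induces. The parallel changes in droplets and enzyme are consistent with reduced lipogenesis, although these measurements do not locate the step at which the drug acts or show that the enzyme change causes the droplet change.

We will therefore read this pattern as pirfenidone opposing TGF-β2-driven lipid accumulation and fatty acid synthase induction in these stellate cell lines, returning both to near their unstimulated levels.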